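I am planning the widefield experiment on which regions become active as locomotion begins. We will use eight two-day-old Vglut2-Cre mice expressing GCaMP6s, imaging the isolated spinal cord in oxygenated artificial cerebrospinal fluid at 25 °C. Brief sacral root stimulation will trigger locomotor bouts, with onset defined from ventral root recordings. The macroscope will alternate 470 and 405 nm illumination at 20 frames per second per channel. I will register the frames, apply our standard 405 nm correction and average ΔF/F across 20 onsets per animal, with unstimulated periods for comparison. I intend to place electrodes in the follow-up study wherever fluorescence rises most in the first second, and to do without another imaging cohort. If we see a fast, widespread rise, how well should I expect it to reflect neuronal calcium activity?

An isolated cord has no circulation, so the changes in blood volume and oxygenation that can rival GCaMP signals in a living animal are essentially absent. With no limbs attached there should also be little movement, and registration ought to handle the drift from perfusion.

The tissue can still produce optical signals of its own. Flavoproteins fluoresce under 470 nm light, and active tissue swells and scatters differently, neither of which the 405 nm channel will necessarily cancel. But I would expect these to contribute around a percent or less in the first second, building more slowly at 25 °C, whereas recruiting many GCaMP6s neurons should give several percent to tens of percent. Calcium can also slightly lower GCaMP fluorescence at 405 nm, but that would mostly alter the corrected amplitude of a real response. Twenty frames per second is ample for an indicator that rises over a couple of hundred milliseconds.

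So I am fairly confident that a fast rise of several percent would be neuronal calcium. The larger uncertainty is which activity it represents. Sacral stimulation drives afferents and their glutamatergic targets within tens of milliseconds, and Vglut2-Cre labels many of both. GCaMP6s takes a second or more to decay, so that response will probably persist through your measurement window even if the stimulus ends before locomotion begins. It could easily be as large as the locomotor signal. Averaging 20 onsets cuts random noise about fourfold, but preserves a sensory response present on every trial, and unstimulated periods cannot reveal its share. Since these images alone will decide electrode placement, you risk choosing a sensory relay.

I would go ahead with the imaging and correction as planned, adding one comparison in the same eight cords. Interleave stimuli near the threshold for locomotion, so that the same intensity sometimes triggers a bout and sometimes fails, and compare those trials aligned to the stimulus. Then place the electrodes where the early rise on successful trials most exceeds that on failures.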